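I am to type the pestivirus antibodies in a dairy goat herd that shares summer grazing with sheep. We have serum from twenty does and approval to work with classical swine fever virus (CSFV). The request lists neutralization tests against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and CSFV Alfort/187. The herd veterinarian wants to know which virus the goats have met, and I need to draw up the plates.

The only CSFV on that request is a genotype 1 strain. Sheep infected with the CSFV-related Italian ovine pestivirus typically reach titers in the tens against genotype 1, generally below their BDV titers, yet reach the thousands against genotype 2. A panel like this tends to pass them off as border disease cases.

So every doe gets tested against genotype 2 Catalonia01 straight away, however weak her Alfort/187 titer, and against the ovine virus if I can source it. I'll find each endpoint and list the genotypes separately. A titer against either addition far above BDV and BVDV will make me suspect a CSFV-related infection.

Is that sure to work in goats? No. I can rely on the pattern in pregnant ewes some six weeks after experimental infection with one isolate, tested against subgenotype 2.3. In goats it is worth trying, but it isn't established. Even in sheep, the added strains don't reliably separate the ovine virus from CSFV. I'll run the expanded plates and take any CSFV-like result to the veterinary authority.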